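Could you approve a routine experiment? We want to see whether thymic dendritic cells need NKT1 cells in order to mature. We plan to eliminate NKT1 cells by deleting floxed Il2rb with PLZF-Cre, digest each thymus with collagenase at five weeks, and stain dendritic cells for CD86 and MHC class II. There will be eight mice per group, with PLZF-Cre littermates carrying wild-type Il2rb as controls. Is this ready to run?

Most reviewers would ask about Cre toxicity, but both your groups carry the driver, so that is covered. My concern is that a tool is assumed to reach an entire developing population. Reach often varies with a cell's age, and the cells it misses get treated as something they aren't. Neuroanatomists meet this when small tracer injections miss the earliest-born cortical neurons: assigning every unlabelled cell to another class can reverse the apparent birth order.

You would similarly be calling a thymus NKT1-free because the deletion ought to have caught the young cells. If they slip through and mature, unchanged dendritic cells would lead you to dismiss partners that were there all along.

So it isn't ready. Although germline Il2rb loss severely depletes iNKT cells, PLZF-Cre deletion leaves their numbers, stages and subsets essentially normal, probably because excision is late and partial and CD122 protein lingers. The promoter's start time is a poor guide to when the receptor goes.

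Pilot an earlier driver, such as CD4-Cre, remembering that it also affects regulatory T cells. Genotype sorted iNKT cells at each of stages 0 to 3, and measure their CD122 against controls of the same stage, subtracting background from both. Include four-to-six-week-old germline knockouts as a benchmark. Start the dendritic cell work only when the protein disappears early and absolute NKT1 counts have fallen.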